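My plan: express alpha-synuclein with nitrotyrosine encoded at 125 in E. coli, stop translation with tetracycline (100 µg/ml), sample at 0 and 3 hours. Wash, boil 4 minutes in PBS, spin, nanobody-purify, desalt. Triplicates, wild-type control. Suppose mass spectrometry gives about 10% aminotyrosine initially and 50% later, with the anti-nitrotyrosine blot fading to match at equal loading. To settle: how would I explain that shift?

With translation stopped, I'm apparently watching one pool of protein change. Nitro to amino is a six-electron reduction, E. coli has a reducing cytoplasm and nitroreductases, and a disordered protein leaves residue 125 exposed. The fading blot also argues against a purely mass spectrometric artefact, since the antibody sees the loss independently.

Could I be causing the reduction during preparation? Boiling releases thiols and metals, and reduced haem with thiols can reduce nitrotyrosine when hot. But both time points get the same four minutes, with cell contents diluted in PBS and no added reductant. The initial sample caps that artefact at about 10% under those conditions. To explain 50%, the later lysate would have to be at least five times as effective, which seems unlikely. Preparation might contribute to my baseline, but hardly to the whole rise.

Could the population be changing instead? If translation leaked and inserted free aminotyrosine, I would need the pool to grow by about 80%, with every new chain carrying the amino form. That is implausible at 100 µg/ml tetracycline, provided my suppressor plasmid doesn't confer tetracycline resistance, which I can check on its map. Selective degradation would have to remove nearly 90% of the nitrated protein while sparing the amino form. That is a lot of discrimination for one small change in a disordered tail, and it would more than halve my recovery per culture volume.

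So I would explain the shift as reduction of already incorporated nitrotyrosine to aminotyrosine inside the cells, converting roughly 45% of the remaining nitro form in three hours. The initial 10% probably reflects, at least partly, the same process during expression. It is probably enzyme-driven, although these data don't identify the enzyme or reductant. For well-nitrated protein, I would keep expression short, harvest promptly and check each batch by mass spectrometry.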